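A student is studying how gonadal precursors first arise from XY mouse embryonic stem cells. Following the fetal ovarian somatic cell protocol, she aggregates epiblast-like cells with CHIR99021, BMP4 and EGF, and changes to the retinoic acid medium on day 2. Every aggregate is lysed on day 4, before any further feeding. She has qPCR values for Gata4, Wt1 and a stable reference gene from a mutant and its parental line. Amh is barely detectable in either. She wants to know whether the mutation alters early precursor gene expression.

Start from the fact that a lysate reflects only the treatments that preceded it. Her cells have received two media, and both are shared by the ovarian and Sertoli versions of the protocol.

Those versions diverge on day 4. Cultures continued unchanged become Foxl2-high even when they are XY. Obtaining Sertoli-like cells by about day 8 therefore requires adding 20 μM IWR1, a WNT inhibitor, to the 20 ng/mL BMP4 and 2 ng/mL FGF9 supplied at that point.

Her cultures end before that medium is given, so its composition cannot enter her measurements. Low Amh is expected this early. Moving the inhibitor forward would risk opposing the CHIR99021 signal that she needs for induction.

The ordinary calculation therefore applies. At full efficiency, each PCR cycle doubles the product, so starting abundance is proportional to 2^(−Ct). Dividing by the reference gene gives 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Dividing mutant by parent gives 2^(−ΔΔCt). She should keep her protocol and compare ΔCt values across independent differentiations.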